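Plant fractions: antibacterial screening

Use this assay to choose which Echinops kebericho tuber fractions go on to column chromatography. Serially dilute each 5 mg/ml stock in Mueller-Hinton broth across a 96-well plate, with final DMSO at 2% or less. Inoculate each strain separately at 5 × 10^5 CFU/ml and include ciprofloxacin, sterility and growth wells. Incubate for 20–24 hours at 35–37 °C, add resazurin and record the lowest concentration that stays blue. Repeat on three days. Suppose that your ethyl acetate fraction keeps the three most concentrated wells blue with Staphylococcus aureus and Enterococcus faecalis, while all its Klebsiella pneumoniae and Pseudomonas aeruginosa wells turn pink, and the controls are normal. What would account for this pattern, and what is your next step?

Your results split along the cell envelope. S. aureus and E. faecalis are Gram-positive, whereas K. pneumoniae and P. aeruginosa have an outer membrane and efficient efflux pumps that keep out many of the moderately lipophilic compounds ethyl acetate extracts.

DMSO could in principle inhibit growth, but stopping these Gram-positive organisms generally takes several times your 2% maximum, so it is an unlikely explanation. A matched solvent well will document that. The fraction could also interfere with resazurin, but direct reduction would turn the concentrated wells pink regardless of species, and those same concentrations stay blue with two organisms. The pink Gram-negative wells likewise show that the extract isn't masking the colour change.

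The likeliest reading is real, selective inhibition of the Gram-positive strains. Record their MIC as the final concentration in the third well, which is a quarter of the top concentration if your dilutions are twofold, and record the Gram-negative MICs as above the highest tested. Blue wells establish inhibition, without proving killing. Take the ethyl acetate fraction on to the column, pool the eluates by TLC, and track activity against S. aureus and E. faecalis with the parent fraction alongside.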